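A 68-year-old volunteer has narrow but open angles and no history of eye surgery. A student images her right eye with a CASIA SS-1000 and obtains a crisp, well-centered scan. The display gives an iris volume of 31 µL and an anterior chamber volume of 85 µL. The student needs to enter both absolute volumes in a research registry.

**Which number deserves more doubt?**

The iris does. Automatic outlines usually miss its pigment-shadowed root and often its pupil edge, however crisp the scan. The chamber reads only about 1% high.

**What should the student do?**

On every slice, extend the iris to the ciliary body junction and pupil margin, fix the remaining borders, get a second opinion, and recalculate. Rescanning would repeat the error.

**What if editing is impossible?**

With comparable software, add 3-3.5 µL to the iris. Enter about 34-34.5 µL and 84 µL, flagged as estimates because eyes vary.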